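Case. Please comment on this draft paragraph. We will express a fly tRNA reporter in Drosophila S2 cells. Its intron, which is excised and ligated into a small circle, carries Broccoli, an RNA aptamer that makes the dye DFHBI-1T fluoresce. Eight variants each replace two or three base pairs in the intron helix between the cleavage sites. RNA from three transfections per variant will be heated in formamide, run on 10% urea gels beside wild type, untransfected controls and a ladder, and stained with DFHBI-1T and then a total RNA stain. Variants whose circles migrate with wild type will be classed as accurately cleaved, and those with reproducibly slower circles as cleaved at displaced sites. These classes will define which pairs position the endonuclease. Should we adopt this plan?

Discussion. Let's start with what a slower band would have to mean. The substitutions preserve length, so a circle should only grow if cleavage moves outward, and a 10% gel might resolve that. But this reading needs mobility to depend on length alone.

Could we be looking at the wrong RNA? Broccoli staining and the untransfected lanes exclude endogenous species, so I'm comfortable there. Could it be an odd transfection or a distorted lane? Three replicates beside wild type should handle that.

What about shape? Formamide, heat and urea seem to dispose of it, and for most linear RNAs I'd stop there. In a small circle, though, the two strands of the helix are tethered at both ends. They cannot move far apart when heated, and they may snap back once they leave the formamide, since urea gels do not melt every stable stem. Mobility would then depend partly on how much helix survives during the run, and that helix is exactly what you are mutating.

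So a variant with weaker pairing could be cut perfectly, form a more open circle and run slowly. It would do so in all three transfections, and neither the ladder nor the second stain would expose it. Worse, the pairs that matter most for stability would look like the pairs that position the endonuclease, giving you a convincing but false map. I can't say this will happen, but it is a serious risk. Comigration isn't proof either, because two cuts displaced in the same direction along the RNA can preserve length.

Would a hotter gel rescue the plan? It might reduce folding, but you wouldn't know that melting was complete, and compensating shifts would stay hidden. The ligation junction, however, records the cuts directly, and you have only nine constructs.

I'm confident you shouldn't adopt the paragraph as written. Keep the gels to show circle formation and abundance, but assign cleavage sites by reverse transcription, PCR with outward-facing primers and amplicon sequencing across the junction, for wild type and all eight variants.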